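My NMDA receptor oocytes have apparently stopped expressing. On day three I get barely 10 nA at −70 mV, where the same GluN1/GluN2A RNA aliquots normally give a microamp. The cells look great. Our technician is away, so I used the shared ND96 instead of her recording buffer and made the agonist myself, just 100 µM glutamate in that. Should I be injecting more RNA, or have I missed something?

You're missing glycine, which GluN1 needs as a co-agonist. Standard ND96 also contains 1 mM magnesium, which strongly blocks these receptors at −70 mV. Expression is probably fine, so retest the same oocytes before injecting more RNA.

1. Make magnesium-free buffer with 96 mM NaCl, 2 mM KCl, 0.5 mM BaCl2 and 5 mM HEPES, pH 7.4. Replacing calcium with barium limits endogenous chloride currents.
2. Add 10 µM EDTA, because trace zinc inhibits GluN2A.
3. Apply 100 µM glutamate plus 100 µM glycine in that buffer at −70 mV.

For a quicker check, add glycine to your existing agonist and record at −20 mV, where magnesium block is weaker. If currents stay tiny in the correct buffer, make fresh agonists, then check both RNAs on a gel.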